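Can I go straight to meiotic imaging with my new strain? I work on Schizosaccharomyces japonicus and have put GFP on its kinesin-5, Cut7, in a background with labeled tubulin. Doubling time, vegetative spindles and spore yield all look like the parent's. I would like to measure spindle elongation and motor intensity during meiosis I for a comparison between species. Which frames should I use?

Film meiosis I in the untagged parent alongside your strain, and let that comparison choose the frames. In S. pombe, motor fusions can pass checks like yours and still act as partial mutants in meiosis I. Cut7-GFP collapses a minority of those spindles, while Pkl1-3×GFP disturbs metaphase and gives anaphase protrusions almost universally. Spores often form regardless. This sensitivity is not established for your species, so you need to test it.

Score monopolar and collapsed spindles explicitly, since those signal weak kinesin-5. Include mitotic cells of both strains in rich and mating media to isolate the medium's contribution. Start with stacks every minute for three to four hours, and follow each spindle until it disassembles. Compare assembly, metaphase and anaphase individually for duration, length, speed and defect rate. Finding nothing in n cells only puts the rate below roughly 3/n.

Use frames from phases where the strains agree, dividing summed, background-corrected GFP by the equivalent tubulin signal. That ratio describes the fusion, which may differ from native Cut7. Take elongation rates from the parent if anaphase differs.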